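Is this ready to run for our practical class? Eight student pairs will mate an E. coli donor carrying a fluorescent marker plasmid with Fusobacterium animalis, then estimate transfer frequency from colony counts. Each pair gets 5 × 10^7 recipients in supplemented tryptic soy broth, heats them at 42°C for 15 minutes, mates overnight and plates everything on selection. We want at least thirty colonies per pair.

Not yet, because the exercise involves counting an uncommon event in a small sample, with a familiar stress expected to lift the count. There is no universal stress for encouraging conjugation. If the chosen one doesn't suit the organism, counts stay near zero and mostly reflect chance.

Untreated F. animalis produces 10^-8 to 10^-7 transconjugants per recipient, so each pair can expect an average of 0.5 to 5. Some may see empty plates and blame their technique, and nobody will have a precise frequency.

Change both the treatment and the scale. The evidence comes from a single strain, but there 15 minutes at 42°C gives no significant increase, while ethanol gives about fourfold, by a mechanism nobody has established. Have students expose only the recipients to 12% ethanol for 15 minutes and wash it away before mixing. That alone would bring just 2 to 20 colonies, so also give each pair about 4 billion cells, enough to expect forty at the lowest untreated rate. Rehearse with treated and untreated portions, counting viable cells before and after, and reduce the dose or time if survival is poor.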